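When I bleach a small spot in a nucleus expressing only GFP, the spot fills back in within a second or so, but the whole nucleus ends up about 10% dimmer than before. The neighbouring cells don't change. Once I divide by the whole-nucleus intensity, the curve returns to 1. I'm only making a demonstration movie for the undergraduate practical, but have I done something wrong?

No, that's exactly what should happen. You permanently bleached about 10% of the GFP in that nucleus, and the bleached and unbleached molecules then mixed, leaving it evenly dimmer. Dividing by whole-nucleus intensity accounts for that loss, so a return to 1 means the GFP is essentially all mobile. The steady neighbours show that the imaging itself isn't causing noticeable fading.

For the movie:

- Include a few pre-bleach frames and keep the display contrast fixed, so the dimming stays visible.
- Play it about five times slower, with a timestamp, so students can follow the refill.

The dimming also makes a good question for the class, since it shows that recovery comes from molecules moving in while the bleached ones stay dark.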